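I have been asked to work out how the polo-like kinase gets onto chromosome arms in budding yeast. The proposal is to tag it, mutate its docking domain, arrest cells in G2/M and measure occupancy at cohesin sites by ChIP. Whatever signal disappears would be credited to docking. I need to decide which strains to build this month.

That subtraction only works if my mutation actually abolishes docking. My reflex would be the phosphate pincer, Cdc5-H641A/K643M, but it leaves something like 50–70% of the signal at these sites. The rest of the cleft probably still grips the partner. I could waste months hunting a second recruiter when almost all the recruitment runs through the polo-box and Scc1.

I need W517F/V518A/L530A, which takes cohesin-site occupancy close to background. Cells cannot grow on it alone, so I can put the tagged allele under its own promoter, keep endogenous CDC5 under galactose control, and add glucose in G1 before releasing into the mitotic arrest. I also need wild-type and untagged controls, plus a blot of soluble protein.

A blot does not report folding, so I want a test with the kinase untouched. Changing Scc1's Cdk sites will not dislodge it, but S183A/S194A/S195A/S219A/S220A will. I must check that this Scc1 still loads onto chromosomes.

I will build the triple mutant and the five-alanine Scc1 strain first.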